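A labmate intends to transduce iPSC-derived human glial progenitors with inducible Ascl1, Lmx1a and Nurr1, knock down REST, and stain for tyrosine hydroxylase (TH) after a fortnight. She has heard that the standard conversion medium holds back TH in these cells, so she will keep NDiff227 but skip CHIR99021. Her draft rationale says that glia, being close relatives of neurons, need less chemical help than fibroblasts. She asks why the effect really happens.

You have identified one cause. In B27/Neurobasal, the cocktail depresses the TH fraction, and its 2 µM CHIR99021 is chiefly responsible. However, the base medium contributes too. The roughly tenfold or greater improvement, at similar neuron yield, comes from replacing NDiff227 and dropping the whole cocktail, so your single omission cannot be counted on to deliver it.

Your rationale goes too far. Adult fibroblasts do still benefit from CHIR99021, and developmental closeness to neurons might explain the contrast. Their protocol also uses different factors, vectors and timing, which could explain it instead. Converting both cell types side by side under one protocol would settle whether the starting cell matters.

For your run, keep doxycycline at 2 µg/mL from day 1. Move on day 3 into Neurobasal with B27 lacking vitamin A (1:50), glutamine and non-essential amino acids (each 1:100), and penicillin-streptomycin (1:500). Your only further additions are LM22A4 (2 µM), GDNF (2 ng/mL), NT3 (10 ng/mL) and dibutyryl-cAMP (0.5 mM). Adopt that entire formulation before varying any ingredient.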